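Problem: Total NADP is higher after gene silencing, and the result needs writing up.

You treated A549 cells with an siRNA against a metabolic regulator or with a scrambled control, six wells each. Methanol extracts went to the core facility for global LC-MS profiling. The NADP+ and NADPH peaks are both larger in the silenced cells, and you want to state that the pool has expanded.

Untargeted profiling can show NADP changing in the wrong direction, even with matched replicates, probably because cofactor losses differ between groups. How often is unknown, so test your result. Look for conflicting changes in precursors and pentose phosphate intermediates. Even if these agree, extract fresh cells in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL. Quantify both forms that day by calibrated, targeted LC-MS, confirming comparable spike recovery between groups. Report their summed moles per milligram of protein.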